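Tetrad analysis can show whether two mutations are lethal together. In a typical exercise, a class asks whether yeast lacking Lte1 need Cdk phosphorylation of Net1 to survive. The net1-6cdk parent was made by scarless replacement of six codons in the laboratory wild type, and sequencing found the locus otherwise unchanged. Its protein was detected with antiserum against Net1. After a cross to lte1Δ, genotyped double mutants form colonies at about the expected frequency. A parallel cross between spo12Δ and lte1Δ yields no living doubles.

Had the phosphosite allele carried an epitope tag, the class would have needed to remake it without one. A tag can turn suppression into enhancement, and may do so only on the mutant protein, where a tagged wild type cannot reveal it. This parent differs at just the six intended codons, so the ordinary reading applies. Count the doubles against the one quarter of spores expected for unlinked genes, and conclude that net1-6cdk is viable with lte1Δ. The spo12Δ cross confirms that the exercise can detect synthetic lethality.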